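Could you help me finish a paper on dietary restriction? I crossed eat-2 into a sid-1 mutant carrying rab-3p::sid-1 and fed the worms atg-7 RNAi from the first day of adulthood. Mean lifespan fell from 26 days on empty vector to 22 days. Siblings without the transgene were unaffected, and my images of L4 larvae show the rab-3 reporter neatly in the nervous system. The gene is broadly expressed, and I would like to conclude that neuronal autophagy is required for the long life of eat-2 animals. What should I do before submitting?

First, find out whether your strain silences genes in the intestine once it is old. Cross in a broadly expressed GFP reporter, feed gfp RNAi on your lifespan schedule, and compare fluorescence with empty vector in neurons, gut and other tissues on adult days 5 and 10.

This matters because rab-3 transgenes can turn on in the intestine from about day 5, and rab-3p::sid-1 animals can respond to intestinal RNAi. Your worms may have had gut knockdown for most of their lives. Larval images come too early to show this, and the siblings lack the very transgene that would cause it. Losing intestinal autophagy can cost dietary-restricted worms roughly a tenth to a fifth of their lifespan, enough to cover your whole effect.

Then complete these checks.

1. Image the rab-3 reporter on days 1, 5 and 10, and later if you can. Look closely at the posterior gut, using nontransgenic worms of the same age to judge autofluorescence.
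2. Feed your actual strain RNAi against elt-2 for intestine, bli-3 for hypodermis and unc-112 for muscle, beside RNAi-competent and unrescued animals. Silencing can occur without visible promoter fluorescence. These developmental tests can miss late leakage, so you still need the aged assay.
3. Include the unrescued mutant in every assay, since sid-1 mutants can retain some gut silencing. Confirm again that atg-7 RNAi leaves its lifespan unchanged.
4. Knock down atg-7 in an eat-2; rde-1 strain rescued with nhx-2p::rde-1. Similar shortening means the intestine could explain your result, although neurons may contribute. No shortening despite verified knockdown favors neurons.

The evidence for this leak comes from only a few lines, and it has not been shown to cause a lifespan effect, so let your own strain decide. Until silencing proves confined or independent evidence excludes other tissues, write that atg-7 is needed in transgene-expressing cells, which may be neurons, aging intestine or both.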